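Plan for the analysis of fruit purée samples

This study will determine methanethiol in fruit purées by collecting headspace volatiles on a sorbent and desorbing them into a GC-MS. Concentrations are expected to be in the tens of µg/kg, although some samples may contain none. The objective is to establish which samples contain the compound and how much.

The default sampler will be one thin-film SPME device with one glass-jacketed PDMS stir bar. In spiked mango purée, this combination measures down to about 5 µg/kg, whereas steel-cored probes, including carbon-containing ones, can miss hundreds of µg/kg.

Results are not consistent across laboratories, so both sampler types will first be compared in each matrix. Triplicates will be run unspiked and with methanethiol alone at 10 and 100 µg/kg. A probe will be acceptable if it recovers the thiol without additional polysulfides.

Conditioned samplers will hang above 3 g of purée plus internal standard in sealed 20 mL vials at 40 °C for 150 minutes. Film and bar will be desorbed together, splitless, finishing with five minutes at 240 °C, and volatiles will be trapped on Tenax TA at −10 °C.

Matrix calibration will cover 5 to 100 µg/kg. Detection and quantitation limits will be 3σ/S and 10σ/S, where σ is the standard deviation of the lowest standard's response and S is the slope. We will accept a negative result only from a matrix with confirmed spike recovery.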